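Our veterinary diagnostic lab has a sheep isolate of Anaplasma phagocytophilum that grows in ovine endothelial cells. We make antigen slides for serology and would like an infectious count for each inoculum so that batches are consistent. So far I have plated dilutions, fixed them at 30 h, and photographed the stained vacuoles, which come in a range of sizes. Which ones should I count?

No size cutoff can rescue the count if some vacuoles have already emptied. The small ones may be second-round infections, and their parents may have vanished. In RF/6A cells, exit begins around 18 h and can leave counts about fourfold short by 26 h. Chloramphenicol at 16 h prevents this, because exit depends on bacterial protein synthesis.

That schedule is known for just one strain and host, so establish your own. After infecting and washing a culture, move its supernatant onto uninfected cells every hour, and note when the transfers start producing infection.

For titration, plate fresh twofold dilutions in duplicate and wash after an hour. Add 105 µM chloramphenicol roughly two hours ahead of the onset you found. Leave it on until fixation, initially about eight hours later. Keep your slide production cultures untreated.

Count all DAPI- and P44-positive vacuoles in four uncrowded fields. Scale the mean to the whole well area, multiply by fold dilution, and divide by the milliliters added. Accept the titer only if vacuoles remain full and distinct, clusters of single bacteria are absent, and counts track dilution.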